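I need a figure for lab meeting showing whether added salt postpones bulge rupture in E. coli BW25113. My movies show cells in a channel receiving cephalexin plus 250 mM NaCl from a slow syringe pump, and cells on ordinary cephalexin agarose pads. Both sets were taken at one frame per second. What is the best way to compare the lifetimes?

Long lifetimes can arise when flow, however gentle, separates bulges from their cells. They then stop growing and persist, mimicking protection by salt. Compare your salt run with a flow-only run using the same channel, pump rate, drug and medium switch.

Score a visible gap or independent movement as detachment, an outcome competing with rupture. For each condition, plot the detached fraction and lifetimes both including and excluding detached bulges. How much delay detachment explains is unsettled, so check whether your longest survivors separated and then stopped enlarging.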